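A hasty reader takes every ChIP-seq peak for bound protein. The method sequences DNA captured with an antibody, but some sites yield extra DNA before capture, probably because they fragment and are recovered more easily. Dividing by the starting material can erase the peak.

Similarly, an enzyme may seem to favour highly methylated pectin when that product merely has shorter chains, which tend to be cut faster, although the link is only correlational. In both cases, the groups differ in a second quantity that enters the measurement.

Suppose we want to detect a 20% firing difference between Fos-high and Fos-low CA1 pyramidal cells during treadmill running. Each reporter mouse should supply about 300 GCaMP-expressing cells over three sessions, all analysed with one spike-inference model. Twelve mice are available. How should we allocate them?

The second quantity here, corresponding to DNA yield or chain length, is signal per spike. In slices, Fos-induced cells produce less of it, although their kinetics and intrinsic electrophysiology resemble their neighbours'. Nobody knows why. One model will probably undercount them, so spending all twelve mice on the treadmill could deliver a precise tie that conceals extra Fos-high firing.

Reserve several animals for slice calibration with the same indicator and expression method. Image neighbouring induced and non-induced cells while triggering known spike counts, including bursts, in current clamp. Calculate g, the integrated signal per spike in Fos-high cells divided by that in Fos-low cells. If responses are roughly linear, divide the in vivo high-to-low ratio of integrated ΔF/F per second by g. Choose the final split with the between-animal uncertainty of both measurements in mind.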